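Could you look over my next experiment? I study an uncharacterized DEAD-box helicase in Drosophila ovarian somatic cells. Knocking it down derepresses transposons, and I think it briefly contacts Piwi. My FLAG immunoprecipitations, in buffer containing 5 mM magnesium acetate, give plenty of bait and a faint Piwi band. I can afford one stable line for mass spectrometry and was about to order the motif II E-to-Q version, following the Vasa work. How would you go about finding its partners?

Make your one line with full-length wild-type protein. The substitution that traps Vasa can weaken partner binding in another helicase, even when the mutant barely hydrolyzes ATP and still clamps RNA. Let normal complexes form in the cells, then try stalling them at lysis. Your current buffer permits ATP turnover, and removing magnesium may prevent release.

1. Lyse tagged cells and untagged controls in 30 mM HEPES-KOH at pH 7.3, 150 mM potassium acetate, 1 mM EDTA, 5 mM dithiothreitol, 0.1% NP-40 and protease inhibitors. Leave out magnesium and ATP. Check that your FLAG beads tolerate the reductant.

2. Bind for one hour at 4°C, then wash three times in that buffer, with EDTA present throughout.

3. Before scaling up, run this beside two alternatives. In one, replace EDTA with 5 mM magnesium acetate. In the other, use magnesium plus ATP or its nonhydrolyzable analog AMP-PNP. Some partners require nucleotide, whereas others are displaced by it.

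4. Blot for Piwi and FLAG. Divide the Piwi signal by recovered bait, and find the buffer giving the best enrichment over the negative control. If Piwi proves uninformative, compare bait-specific bands by silver staining.

5. Because you also want unknown partners, submit samples both with and without nucleotide for mass spectrometry.

6. Confirm hits by reciprocal immunoprecipitation of endogenous proteins and pull-downs with purified helicase. A longer list can simply contain more background.

7. Adopt the mutant later only if it beats wild type in the same test.

Support for chelation is limited to a couple of helicases, and the evidence for mutant failure is narrower still, so let your pilot decide. Avoid EDTA for complexes that need divalent metals, such as ribosomes, and restore magnesium before any activity assay.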